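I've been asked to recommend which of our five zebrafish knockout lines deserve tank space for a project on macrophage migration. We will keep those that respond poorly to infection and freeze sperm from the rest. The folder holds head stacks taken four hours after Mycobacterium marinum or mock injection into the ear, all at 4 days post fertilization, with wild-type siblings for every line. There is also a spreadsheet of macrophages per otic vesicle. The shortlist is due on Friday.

My shortlist can only be as good as the recruitment numbers, and this spreadsheet stops at the vesicle wall. That would suit three-day fish. These were a day older, when arriving macrophages are less likely to enter and instead crowd around the ear. If even wild types have few cells inside, I could retire a line with a real defect because it looks normal.

Could I just scale the numbers up? No, the effect has only been described qualitatively, so I have no correction factor. I need to recount from the stacks, provided they show enough neighboring tissue.

I'll use some wild types as a pilot, finding how far from the wall infected density stays above mock density. That distance will be my band width for all five lines. Then I'll log inside and band counts, add them, and take infected mean minus mock mean for each genotype.

I'll rank lines by their shortfall against siblings and see whether modest changes in width alter the shortlist. I won't call any defect specific to infection without total macrophage counts, an unrelated attractant and a tail wound assay.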